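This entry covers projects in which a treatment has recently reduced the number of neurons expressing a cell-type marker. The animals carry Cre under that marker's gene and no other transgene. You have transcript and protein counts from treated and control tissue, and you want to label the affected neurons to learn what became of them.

1. Stain both groups for Cre at the injection age, alongside marker protein and, separately, transcript. Cre can remain when both are undetectable.
2. Divide marker-negative, Cre-positive cells by all Cre-positive cells. An increase with treatment, at stable Cre totals, indicates access without a reporter allele.
3. Deliver a fast Cre-dependent vector, such as herpes simplex, promptly, because retention is poorly characterized. If Cre is absent, inject earlier.
4. Count labeled cells regardless of marker status, since excluding negatives discards affected neurons. Measure leak in Cre-negative animals.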